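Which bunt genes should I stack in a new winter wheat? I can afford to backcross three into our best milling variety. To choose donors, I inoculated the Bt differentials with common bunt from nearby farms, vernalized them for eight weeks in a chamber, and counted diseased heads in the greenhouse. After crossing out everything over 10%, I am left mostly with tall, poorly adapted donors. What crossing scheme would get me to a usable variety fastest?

Revisit your shortlist before committing years to those donors, because you may have crossed out useful genes. The 10% rule is a field criterion. Extended chamber cold followed by greenhouse growth can fail lines that resist the very same spores outside. Repeating the chamber run won't resolve that.

Treat the full set and both resistant and susceptible checks with your spore batch at 0.75 g per 100 g of seed. Plant outdoors in autumn soil at 5–10 °C, in two or more randomized blocks with around 140 plants per plot, for two seasons. Eliminate a gene only if its line repeatedly tops 10% bunted heads there, and distrust passes if the susceptible check is under 50%.

Meanwhile, make first crosses with your adapted donors too, so you lose little time. Then backcross the three best that pass outside. A gene that failed only indoors can go in the stack, ideally beside one that held in both settings. Evidence on which genes are sensitive is sparse, so let your paired scores guide you.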